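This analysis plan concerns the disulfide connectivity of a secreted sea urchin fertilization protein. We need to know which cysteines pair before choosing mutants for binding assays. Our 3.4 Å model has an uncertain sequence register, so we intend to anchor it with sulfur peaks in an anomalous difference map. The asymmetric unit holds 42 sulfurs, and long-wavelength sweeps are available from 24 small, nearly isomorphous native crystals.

The pairing assignments depend on intensity differences near 1%, which a default merge can lose in scaling error, leaving real sulfurs without peaks. Before calculating maps, excluding crystals or requesting beamtime, we will combine every consistently indexed, unmerged sweep in phenix.scale_and_merge, with Bijvoet mates kept apart. Local scaling and anomalous weighting help those differences survive. Should peaks remain faint, we will extend multiplicity to several hundred, seeking I/σ well above 100. The benefit is thinly documented, so we will compare peak heights at confidently placed methionines against a conventional merge.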